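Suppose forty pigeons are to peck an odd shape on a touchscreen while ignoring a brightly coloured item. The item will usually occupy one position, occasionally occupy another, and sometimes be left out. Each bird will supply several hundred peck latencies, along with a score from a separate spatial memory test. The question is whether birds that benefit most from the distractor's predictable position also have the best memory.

Write a bird's rare-position, frequent-position and distractor-absent means as R, F and A. Suppression is S = R − F, capture is C = R − A, and memory is Y.

Subtraction cancels the speed common to both conditions while their error variances add. Little stable variation may remain. In people doing online colour-singleton search, S is unreliable, especially without outliers, so the birds merit the same precautions.

Independent errors inflate variance without adding covariance, giving expected rSY ≈ true correlation × √(reliability of S × reliability of Y). Hence reliability comes first. Estimate it for all three scores using 5,000 random splits and 2r/(1+r), with and without birds flagged by minimum covariance determinant on odd and even scores.

Because R enters both S and C, its error variance also adds to their covariance. Giving each score its own half of the rare-position trials removes that term. Those scores allow a partial, though incomplete, adjustment: (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

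If the reliabilities permit a correlation detectable in forty birds, report this beside the raw value. Otherwise, improve the measurement first.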